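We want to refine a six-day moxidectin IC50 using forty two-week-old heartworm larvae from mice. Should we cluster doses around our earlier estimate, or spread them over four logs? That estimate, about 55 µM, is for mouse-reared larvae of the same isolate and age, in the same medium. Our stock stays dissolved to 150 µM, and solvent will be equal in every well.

Most people would worry about precipitation, but you have room to bracket your estimate while keeping the drug dissolved.

Reusing an IC50 can also mislead if it comes from artificially reared organisms, which are often more vulnerable. Bunt fungus can overcome chilled, greenhouse-grown wheat that resists it outdoors. Likewise, stunted cultured heartworm larvae give an IC50 near 0.3 µM, and anyone starting there must extend two to three logs higher for host-reared ones.

Your estimate already comes from mice, so no cultured larvae enter the prediction. Cluster the doses, since very low ones would tell you little. Use vehicle plus 15, 30, 45, 60, 100 and 150 µM, and fit the day-six responses as usual.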